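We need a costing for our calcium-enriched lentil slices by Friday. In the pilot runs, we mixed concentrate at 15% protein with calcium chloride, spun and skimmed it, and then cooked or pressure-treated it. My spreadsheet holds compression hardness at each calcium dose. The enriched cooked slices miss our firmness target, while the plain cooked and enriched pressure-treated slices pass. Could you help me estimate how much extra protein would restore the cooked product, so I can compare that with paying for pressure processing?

Both options could be expensive ways to compensate for air. Calcium can give the raw mix enough structure to hold bubbles through spinning and skimming. Cooking turns them into larger voids, while pressure reduces them, so your hardness gap may overstate any need for protein.

Today, photograph cross-sections of each product. Have the storage modulus measured too, at 1 rad/s in the linear range with a roughened plate.

If enriched cooked slices match the plain ones in modulus but show more voids, cost a third option, which is degassing before gentle calcium addition. Pilot it first, because it is not an established fix. Confirm that voids decrease, then use whatever hardness gap remains for your costing.

If modulus and hardness are both lower and the interiors are solid, make a short series of protein levels and price the lowest that passes.

For pressure processing, weigh the expelled liquid. With coagulant, allow for losing a few percent to around a seventh of the mass, which cuts yield and may supply some of the firmness.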